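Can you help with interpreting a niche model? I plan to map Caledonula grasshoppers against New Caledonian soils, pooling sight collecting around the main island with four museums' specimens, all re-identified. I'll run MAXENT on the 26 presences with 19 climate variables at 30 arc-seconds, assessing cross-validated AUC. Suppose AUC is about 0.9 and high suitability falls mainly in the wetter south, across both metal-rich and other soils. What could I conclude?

A presence-only model contrasts occupied sites with the background, so the first consideration is whether the southern concentration could simply map collecting effort. For that to explain the result, the rest of the island would have to be largely unsearched while holding undetected populations. Here, collecting extends around the main island and is supplemented by four museums' holdings. Roadside and accessibility biases could shift local suitability, but they are unlikely to create the whole regional pattern. Plotting the searched sites that yielded no Caledonula would make this evidence visible.

A second consideration is how much the model can identify. Nineteen correlated variables are many for 26 presences, and neighbouring records split between training and test sets can raise AUC. A geographically restricted group also scores well against an island-wide background. These effects could matter for ranking individual variables or drawing exact boundaries, but they would not readily move suitability from one part of the island to another. An AUC of 0.9 therefore indicates good discrimination without proving that rainfall sets the limit.

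Finally, soil is absent from the model, so predicted suitability on both soil types does not itself show that both are occupied. That evidence comes from overlaying the actual records on the soil map. Pooling species also means that a genus spanning both soils could contain specialists on each.

The reasonable conclusion is that Caledonula is associated with the wetter southern climate, and that its climatically suitable area crosses soil boundaries. If the records also fall on both substrates, the genus as a whole is not restricted to metal-rich soils, and climate is a plausible explanation for its broad range. Soil specialisation should then be assessed species by species, while suitable but unrecorded areas are the best targets for further collecting.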